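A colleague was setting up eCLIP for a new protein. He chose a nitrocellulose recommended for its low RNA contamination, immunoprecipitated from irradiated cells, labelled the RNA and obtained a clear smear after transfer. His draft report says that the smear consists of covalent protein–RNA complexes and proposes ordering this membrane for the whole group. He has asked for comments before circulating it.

Add a lane from the same quantity of cells that never saw UV. Nitrocellulose can retain non-crosslinked RNA to an extent that varies with supplier and product, so a single lane cannot support the draft's claim.

Label both samples identically, run them together and divide them between the proposed membrane and the current one. Quantify the excision area at a common unsaturated exposure, subtract nearby background and calculate the UV to no-UV ratio. A ratio of ten implies that about a tenth is UV-independent, which is ordinary. Values under about five deserve attention, although few products have been characterized and that threshold is informal.

The recommendation concerns a different property. A membrane with little RNA of its own may trap more sample RNA, so check foreign reads in input libraries as a separate matter.

A visible control smear would not by itself rule out the purchase, because eCLIP profiles generally tolerate it. Compare input-normalized enrichments from both products against replicate agreement. Meanwhile, the report should say "enriched for crosslinked RNA".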